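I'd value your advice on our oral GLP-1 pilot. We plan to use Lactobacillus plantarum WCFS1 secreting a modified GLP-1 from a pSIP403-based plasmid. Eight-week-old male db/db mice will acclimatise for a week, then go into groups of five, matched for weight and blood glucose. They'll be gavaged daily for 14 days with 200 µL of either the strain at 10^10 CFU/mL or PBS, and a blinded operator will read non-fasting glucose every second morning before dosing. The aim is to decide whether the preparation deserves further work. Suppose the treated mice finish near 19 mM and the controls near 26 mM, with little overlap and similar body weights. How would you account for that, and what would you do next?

I picture the roughly two billion bacteria in each dose waiting in the syringe, meeting stomach acid and then moving through the intestine over several hours. WCFS1 tolerates that journey reasonably well, but most cells will have passed through by the next morning, and released peptide faces proteases throughout. If the plasmid retains its inducible promoter, secretion will also fade once the inducer is left behind. So I could be reading glucose well after peak exposure. That would tend to hide a brief effect, however, and could not manufacture a 7 mM gap. A difference before dosing suggests a sustained benefit.

Along the way, the bacteria also ferment sugars and interact with the gut lining, so I wonder whether the carrier itself lowers glucose. It could plausibly contribute, though explaining the whole 27% difference within two weeks in severely diabetic mice would take a strong probiotic effect. PBS cannot separate the contributions. That limits what I can say about the peptide, but the pilot asks whether the whole preparation merits more work, and either mechanism counts. Similar weights also make marked sickness or underfeeding unlikely.

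I would read this as real glucose lowering by the preparation and go ahead, with GLP-1 delivery a plausible but unproven explanation. Next I would compare the secreting strain with an identically prepared, dose-matched empty-vector strain and PBS, measuring food intake, glucose tolerance, insulin and peptide exposure in the hours after gavage. An advantage over the empty-vector strain would show how much the peptide adds.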